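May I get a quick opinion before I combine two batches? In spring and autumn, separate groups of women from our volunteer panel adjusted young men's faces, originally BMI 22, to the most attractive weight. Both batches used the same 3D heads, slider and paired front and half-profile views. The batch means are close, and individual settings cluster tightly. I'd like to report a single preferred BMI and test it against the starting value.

The usual approach is to pool and test one mean, which misleads when batches differ in stimulus format. Frontal photographs of men get set about one and a half BMI units lighter than two-view 3D heads and can create an overall slimming effect on their own. Both your batches used the same 3D display, so go ahead and pool without correction. Average each woman's settings, run a one-sample t test against 22, and report the mean and confidence interval as the preference for that display.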